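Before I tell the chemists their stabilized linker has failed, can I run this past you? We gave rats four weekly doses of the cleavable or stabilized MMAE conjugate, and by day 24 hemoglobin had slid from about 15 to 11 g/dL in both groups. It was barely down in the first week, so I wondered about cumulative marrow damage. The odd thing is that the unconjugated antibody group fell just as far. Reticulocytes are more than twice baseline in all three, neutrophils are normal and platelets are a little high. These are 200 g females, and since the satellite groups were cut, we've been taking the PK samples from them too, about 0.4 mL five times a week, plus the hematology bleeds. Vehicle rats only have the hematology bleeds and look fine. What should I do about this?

Don't tell them it has failed. This looks like anemia from blood sampling. The antibody group fell equally without MMAE, and high reticulocytes, normal neutrophils and raised platelets fit blood loss with a responding marrow.

A 200 g rat has about 13 mL of blood. PK sampling alone removes 2 mL, or roughly 15%, every week, well beyond usual limits. Your vehicle rats were spared this, so they aren't a matched control.

- Stop the PK bleeds and involve your veterinarian today, including checking volumes against the approved protocol and reporting any deviation.
- Recheck a small sample in one to two weeks. Rising hemoglobin supports blood loss, while low MCV or reticulocyte hemoglobin suggests iron depletion is slowing recovery.
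- If anemia persists, check iron status, bilirubin and a smear for deficiency or antibody-related hemolysis, and examine marrow at necropsy.
- Next time, use 20 to 30 µL PK microsamples or restore the satellites, and bleed every group identically, including vehicle.

Tell the chemists the comparison is inconclusive. Neither conjugate shows clear marrow suppression, so separating them may require counts four to seven days after dosing and a dose at which the cleavable conjugate measurably lowers neutrophils.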